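Does a worse group score mean that everyone has forgotten a little? When adults hunt for rewards after a demonstration is hidden, a minority copy every demonstrated choice, failures included, for unknown reasons. They remember every location, yet the average suggests general forgetting. A subgroup's behaviour gets attributed to all.

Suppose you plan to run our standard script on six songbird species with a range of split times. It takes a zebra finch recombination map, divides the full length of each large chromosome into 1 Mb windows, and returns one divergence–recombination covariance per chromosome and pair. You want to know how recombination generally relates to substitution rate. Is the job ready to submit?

The script treats windows as the group score treats people, and terminal windows could be the copiers. If they both recombine and diverge unusually fast, they will raise the covariance, and you may credit their behaviour to the entire chromosome.

In great apes, dropping the ends can flip the covariance to negative values that fall with split time, suggesting purifying selection in the interior. Results vary among labs, and birds may differ, so add these checks before submitting.

1. Plot divergence by position for progressively older splits. If the fast regions lie away from the ends, do not trim the ends.
2. Otherwise, calculate covariances for the middle half as well as the full length.
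3. Move the cutoff around the start of the upturn to test the sign's stability.
4. Plot covariance, rather than correlation, against split time, and record both slopes for each chromosome.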